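Putting equal attractant inside and outside a collagen droplet is supposed to show how immune cells move without a gradient. They can still drift outward, possibly because collagen binds attractant and creates a weak gradient anyway. Subtract that drift and you understate their steering.

Microscopists meet something similar with molecular tension sensors. A version cut loose at one end should mark zero force, but can read as more stretched than the working sensor, perhaps because its shape changes. The mechanisms differ, but each blank already contains something resembling the signal.

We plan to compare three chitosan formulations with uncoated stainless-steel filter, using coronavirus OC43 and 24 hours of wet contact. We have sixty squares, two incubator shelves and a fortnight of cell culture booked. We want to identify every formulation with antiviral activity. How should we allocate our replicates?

Before counting replicates, look at what every estimate rests on: one blank, assumed to be passive. If it pushes the result the way the treatment does, all effects shrink, and replication only makes the understatement more precise. Steel is our uniform droplet, our untethered sensor. Sixty squares could give us three confident, mistaken rejections.

Steel filter can itself lower OC43 recovery by some 4.5 log against plastic under these conditions, so a score near zero leaves activity unsettled. In week one, run triplicates of each surface, bare squares recovered immediately, and three plastic dishes handled identically for the full 24 hours. The dishes separate natural decay from the steel's action. Reserve squares in week two for drying 75 µL inocula in the safety cabinet, about three hours, again with plastic. Where bare steel tracks plastic, extra replicates become worth having.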